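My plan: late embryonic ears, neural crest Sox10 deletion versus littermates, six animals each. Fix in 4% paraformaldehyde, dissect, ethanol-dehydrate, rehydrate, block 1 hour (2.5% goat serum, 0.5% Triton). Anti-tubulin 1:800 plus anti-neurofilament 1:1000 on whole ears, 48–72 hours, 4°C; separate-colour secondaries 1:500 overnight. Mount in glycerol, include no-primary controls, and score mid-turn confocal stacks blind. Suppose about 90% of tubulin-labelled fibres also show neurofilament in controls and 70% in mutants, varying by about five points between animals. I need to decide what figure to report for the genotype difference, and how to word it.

Your ratio could be distorted if the neurofilament antibody reaches fibres less well than the tubulin antibody. To create this gap, though, it would have to miss over a fifth of otherwise positive fibres specifically in mutants. Dissected embryonic tissue, ethanol, Triton and two to three days of incubation favour good access, and 90% double labelling in controls shows that access is largely adequate. Losing Schwann cells should, if anything, expose axons more. Penetration is therefore an unlikely explanation, and similar ratios at the top and bottom of your existing stacks would support that.

The other issue is what counts as a fibre. Schwann cell loss can loosen bundles, and a bundle scores positive if any axon within it does. That could matter considerably if you compared thick control bundles with single mutant axons, so score comparably resolved profiles in the same region. It doesn't undermine the measured labelling difference, but it is a reason to say fibres rather than neurons.

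Report a reduction of 20 percentage points. Taking five points as the between-animal standard deviation, the standard error is about 2.9 and the 95% confidence interval is roughly 14 to 26 points. You could write: "In the middle turn, the proportion of tubulin-labelled fibres with detectable neurofilament immunoreactivity was 70% in mutants versus 90% in littermate controls, a reduction of 20 percentage points (95% CI approximately 14–26; six animals per genotype)." Avoid calling it fibre loss or delayed maturation, since this ratio alone establishes neither.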